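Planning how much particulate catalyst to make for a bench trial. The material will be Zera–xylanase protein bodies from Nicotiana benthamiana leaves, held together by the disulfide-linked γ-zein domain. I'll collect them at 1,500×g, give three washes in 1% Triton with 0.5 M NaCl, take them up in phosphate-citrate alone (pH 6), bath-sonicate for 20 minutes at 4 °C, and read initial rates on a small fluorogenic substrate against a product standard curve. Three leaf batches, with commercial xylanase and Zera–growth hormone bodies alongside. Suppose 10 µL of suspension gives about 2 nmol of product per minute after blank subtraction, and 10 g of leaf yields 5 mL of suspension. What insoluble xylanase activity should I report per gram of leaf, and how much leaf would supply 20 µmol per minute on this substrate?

The main question is whether the rate you measure belongs to the particles. Sonication could release some enzyme, but the washes remove soluble material, and your final buffer has no reductant to undo the disulfide network. You are much more likely to get smaller particles than dissolved enzyme. A large share would have to be released to upset your estimate, and assaying the supernatant after a hard spin would confirm that it hasn't.

Substrate might also reach buried enzyme poorly. That could lower activity per milligram, but it is already included in your measured rate, so it needs no correction if the trial uses the same substrate and dispersion. Leaf glycosidases should be minor after washing, and your growth hormone bodies will show any carryover.

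Your 2 nmol/min in 10 µL is 0.2 µmol/min per mL, or 1 µmol/min in the 5 mL from 10 g. Report 0.1 µmol/min per gram of fresh leaf (0.1 U/g) as recovered insoluble activity, stating the substrate, its concentration, pH and temperature. Supplying 20 µmol/min under those conditions takes 200 g of leaf, giving 100 mL of suspension. Harvesting roughly 250 g would leave a sensible margin for handling losses.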